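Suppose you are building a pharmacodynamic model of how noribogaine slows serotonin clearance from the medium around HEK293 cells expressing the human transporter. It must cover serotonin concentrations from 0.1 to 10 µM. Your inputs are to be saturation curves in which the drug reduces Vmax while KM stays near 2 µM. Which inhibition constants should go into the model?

1. Most people would first fit a single noncompetitive Ki. What would that miss?

It forces equal potency at every serotonin level. Yet noribogaine's IC50 drops roughly threefold across this range when the high serotonin also accompanies the drug during preincubation.

2. Which measurements does the model need?

Titrate noribogaine against uptake at 0.1 and 10 µM serotonin, each after ten minutes with drug alone or drug plus serotonin. Collect saturation curves with matching preincubations. For each schedule, fit the competitive and uncompetitive constants using IC50 = (KM + S)/(KM/Kic + S/Kiu), where S is serotonin concentration. At drug concentration I, check whether the predicted KM, KM(1 + I/Kic)/(1 + I/Kiu), lies inside your measured confidence interval, where a drop would go unnoticed.

3. Can one pair of constants serve throughout?

That depends on the cause. Serotonin probably populates an inward-facing state that noribogaine prefers, but preincubation might instead alter intracellular substrate or ions. If both schedules give a similar fall, use one pair. If only serotonin preincubation does, make inhibition in the model depend on prior exposure.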